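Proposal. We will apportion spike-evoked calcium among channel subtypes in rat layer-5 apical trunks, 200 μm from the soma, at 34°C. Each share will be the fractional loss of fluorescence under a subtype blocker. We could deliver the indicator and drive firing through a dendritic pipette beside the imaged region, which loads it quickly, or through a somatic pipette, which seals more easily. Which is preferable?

Review. The calculation requires each drug to remove one contribution and leave the rest alone. When a linked process responds as well, the estimate can swell, dwindle or change sign. Bafilomycin, given to reveal proteins reaching lysosomes, can instead hide that delivery, probably by stalling them upstream in the Golgi.

Your upstream step is the spike. A smaller one recruits fewer unblocked channels and exaggerates the target's share, whereas a broader one masks it. Both can occur in proximal dendrites of mouse layer-5 cells: ML218 plus NNC 55-0396 lowers the spike, and N-type block broadens it through lost BK potassium current, increasing calcium. Findings elsewhere are mixed, so in rat this is a suspicion to test.

I favour the dendritic pipette, because it also records the local spike. Compare height and width under every blocker, and quote shares only for selective drugs that change neither. Where calcium increases or the spike broadens early, block BK first with 1 μM iberiotoxin and repeat. A switch from increase to decrease would support coupling.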